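A predictor tuned on one population treats that population's habits as universal. Today's reading gave me two examples.

A program that folds RNA sequences in pairs, trained on diverged relatives, can predict too many base pairs for identical sequences. It has probably learned that conservation signals pairing, and identical inputs are conserved everywhere.

Likewise, a culture-adapted bird virus gives plenty of viral sequencing reads after simple cleanup, possibly through higher titer. Field isolates give far fewer, so a run budgeted from the control leaves them short.

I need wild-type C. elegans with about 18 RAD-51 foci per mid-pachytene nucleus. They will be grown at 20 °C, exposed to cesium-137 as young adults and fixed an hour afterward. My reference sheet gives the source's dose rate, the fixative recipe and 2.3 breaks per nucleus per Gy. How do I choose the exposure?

That yield also has a home population, and will pull my forecast toward it. Mammalian cells and crossover markers are my training set, or my adapted control. Trusting them, I would give 8 Gy and risk an underdosed batch.

Foci can rise by only 0.7 per Gy here, about a third of that yield, and neither analogy explains this unresolved gap. Starting from actual totals, roughly 12 at 10 Gy and 25 at 30 Gy, I get (18 − 5)/0.7, or 19 Gy. That is comfortably below 60 Gy, where focus positions can shift. With mixed evidence from other labs, I will count at 0, 10, 20, 30 and 45 Gy, then confirm my interpolated dose independently.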